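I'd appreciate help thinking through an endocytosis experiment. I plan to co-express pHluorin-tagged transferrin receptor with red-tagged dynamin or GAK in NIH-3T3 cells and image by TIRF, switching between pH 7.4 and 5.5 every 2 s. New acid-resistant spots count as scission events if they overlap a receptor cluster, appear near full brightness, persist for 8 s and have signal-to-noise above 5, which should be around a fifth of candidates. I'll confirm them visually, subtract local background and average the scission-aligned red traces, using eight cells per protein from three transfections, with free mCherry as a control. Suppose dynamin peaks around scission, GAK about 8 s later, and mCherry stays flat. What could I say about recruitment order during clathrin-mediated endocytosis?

You could say that, on average, dynamin recruitment peaks around scission and GAK recruitment peaks about 8 s later. That fits dynamin acting at the vesicle neck and GAK then helping Hsc70 to uncoat the released vesicle.

Both proteins are timed against the same independent reference, the appearance of acid-protected receptor, so they can be compared even though they are imaged in different cells. An 8 s separation spans about two full pH cycles and is resolvable, although the exact lag is uncertain by a few seconds. Flat mCherry argues against changes in local cytoplasmic volume or pH switching producing the peaks.

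Keeping only a fifth of candidates does raise the question of whether you are selecting an unusual kind of event. To change your conclusion, though, the rejected events would need to include many real scissions with a different recruitment order. Your criteria mainly remove noise, moving vesicles and poorly measured spots. They probably favour cargo-rich vesicles that linger near the membrane, but they ignore the red signal and apply equally to both proteins. There is little reason for vesicle brightness or persistence to reverse the order of scission and uncoating, so the selection does not undermine the result.

Report the peak times with variation across cells and transfections, and describe the sequence as dynamin followed by GAK. The peaks mark maximal accumulation, so the two proteins can still overlap at a site.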